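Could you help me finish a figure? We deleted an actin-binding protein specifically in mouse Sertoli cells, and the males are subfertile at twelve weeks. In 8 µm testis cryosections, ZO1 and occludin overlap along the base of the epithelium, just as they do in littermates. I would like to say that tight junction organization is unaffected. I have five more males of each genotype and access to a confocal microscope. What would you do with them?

I would use them to look at whole tubules from the surface. The junctions form a net parallel to the tubule wall, and your sections show only its cut edge. Even a badly fragmented net can leave both proteins together at the base. For now, say only that they remain near the basement membrane.

Process mutants and littermates together.

1. Strip the tunica albuginea from one fresh testis and separate the tubules gently in PBS.
2. Treat with 1 mg/ml collagenase for 5 minutes at room temperature, and wash.
3. Fix in PBS containing 1% paraformaldehyde and 2 mM CaCl₂ for 5 hours at 4°C, and wash.
4. Permeabilize in PBS with 0.25% Triton X-100 and 0.05% Tween 20 for 25 minutes, and wash.
5. Block in PBS with 5% BSA, 10% fetal bovine serum and 0.1% Tween 20 for 1–2 hours.
6. Incubate overnight at 4°C with antibodies to ZO1 and to WT1, which marks Sertoli nuclei. Wash, add secondaries for 1–2 hours, wash and mount. Validate your occludin antibody on control tubules before including it.
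7. Take confocal stacks through the nearer junctional layer and make maximum-intensity projections. Stop before the opposite wall, whose signal could conceal breaks.

The deciding observation is whether ZO1 runs continuously around cells or lies in disconnected pieces. If littermates also look broken, suspect handling or staining. Image several regions per male, since junctions remodel with stage. You could score the fraction of fully outlined cells per mouse, although that score is unvalidated.

Section the other testis for claudin-11, claudin-3 and JAM1, as the last two can shift while your markers stay basal. Continuous ZO1 proves neither membrane contact nor sealing, so reserve separate testes for electron microscopy and interstitial sulfo-NHS-LC-biotin injection. Mild defects might escape detection, and germ cell loss may itself change the pattern.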